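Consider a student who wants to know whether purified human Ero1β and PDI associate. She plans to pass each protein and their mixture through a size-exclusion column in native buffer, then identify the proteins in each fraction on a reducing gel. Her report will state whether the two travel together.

Calling her result an underestimate caused by broken disulfides would misread the experiment. That concern arises when Ero1–PDI is blocked with N-ethylmaleimide, unfolded in SDS and scored for covalent linkage, where the linked band gives only a minimum. Her column separates folded proteins, and her question concerns association alone. The gel merely identifies what elutes.

She needs no cysteine mutants or special quench. She should compare the three profiles and report association if both proteins shift together into an earlier peak.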